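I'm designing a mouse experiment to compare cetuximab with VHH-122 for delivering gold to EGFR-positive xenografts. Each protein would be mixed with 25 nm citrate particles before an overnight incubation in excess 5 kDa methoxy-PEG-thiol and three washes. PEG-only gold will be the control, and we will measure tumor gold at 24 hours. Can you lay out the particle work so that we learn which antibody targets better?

The detail that stands out is that both proteins go into the PEG-thiol backfill with nothing but adsorption holding them. Under these conditions, either can be undetectable by SDS-PAGE after washing. All three groups of mice might then get essentially your control particles. Give each protein a sulfur-terminated PEG linker, which retains around half the input.

First, modify the proteins with 5 kDa OPSS-PEG-SVA overnight at 4 °C in pH 8.6 HEPES-buffered saline. Allow 2.5 linkers per cetuximab and 20 per VHH-122.

Next, give bare gold either 10 cetuximab or 50 VHH-122 molecules per particle, for two hours at 4 °C. Resist adding extra to cover the losses, because the gold may aggregate. Put in your large excess of methoxy-PEG-thiol, hold overnight at 4 °C, and do the centrifugal washes.

Then count what remains, expecting roughly 5 and 25 per particle. Absorbance at 450 nm gives particle concentration with a coefficient of 1.1 × 10⁹ M⁻¹ cm⁻¹. Strip a known amount with DTT, give it 15 minutes at 95 °C in SDS, and spin down the gold. Compare the supernatant on a gel with unmodified and PEGylated standards of the matching protein, and take the molar ratio of antibody to particles. Describe any blank lane as less than the weakest standard you can see.

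Finally, test both finished conjugates against PEG-only gold on an EGFR dot blot. Adsorption performs differently in different labs, so if you would like to keep it, include adsorbed batches split between PEG-thiol and Tween-20 and then washed. It qualifies only if both halves bind well. Short of that, inject the linked conjugates once they show EGFR binding, and report tumor gold alongside their measured loadings.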